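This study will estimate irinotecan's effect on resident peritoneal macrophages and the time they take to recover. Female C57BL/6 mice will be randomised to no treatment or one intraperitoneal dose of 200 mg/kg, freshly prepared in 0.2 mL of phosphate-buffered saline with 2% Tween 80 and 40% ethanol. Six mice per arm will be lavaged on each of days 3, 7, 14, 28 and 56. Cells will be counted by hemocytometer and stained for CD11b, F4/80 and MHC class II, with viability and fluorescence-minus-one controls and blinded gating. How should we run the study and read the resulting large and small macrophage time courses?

Before interpreting any time course, consider what the injection delivers besides irinotecan. Your 0.2 mL contains 80 µL of ethanol, roughly 3 g/kg in a 20 g mouse, which is enough to cause marked intoxication. The cavity holds only around a tenth of a millilitre of fluid or less, so resident cells will initially meet ethanol at tens of percent, together with detergent. Absorption is quick, but membrane damage at those concentrations is quicker.

That is likely to kill macrophages and injure the mesothelium. Sterile inflammation also makes surviving large macrophages adhere and aggregate, removing them from lavage, while recruiting monocytes that resemble or become small macrophages. The vehicle alone could therefore produce profound loss of F4/80-high cells, a rise in F4/80-low, MHC II-high cells, and recovery over weeks. This could be as large as the entire expected drug effect. Untreated mice, viability staining and gating controls cannot separate the two.

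The dose is a further concern, since 200 mg/kg may cause substantial gut and marrow toxicity. That is a real drug effect, but delayed recovery could then reflect inflammation or reduced monocyte supply as well as direct macrophage injury.

As designed, the curves would describe irinotecan plus chemical peritonitis, so I would reformulate first. Use aqueous irinotecan hydrochloride, such as the clinical sorbitol and lactate formulation suitably diluted, and pilot its tolerability. Include a vehicle arm matched for volume and pH at every time point, retaining untreated mice as the baseline. Simply adding a 40% ethanol control could leave too few residents to reveal further depletion. Report absolute counts, adding Ly6G and Ly6C to identify infiltrates and Tim4 to help distinguish established residents from replacements. Read drug minus vehicle as the effect, and convergence with vehicle as numerical recovery, which need not mean the original population has returned.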